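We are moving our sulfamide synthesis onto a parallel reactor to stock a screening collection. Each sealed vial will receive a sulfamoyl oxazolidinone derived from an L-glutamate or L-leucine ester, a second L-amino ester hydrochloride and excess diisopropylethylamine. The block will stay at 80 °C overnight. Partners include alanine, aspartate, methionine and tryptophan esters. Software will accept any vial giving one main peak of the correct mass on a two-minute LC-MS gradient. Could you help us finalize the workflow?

Change the chemistry before you automate it. A night with hot base can scramble amino ester α-centres, probably through reversible deprotonation, and a vial offers no more protection than a flask. Diastereomers share a mass and may coelute on a fast gradient, so your software could pass a nearly equal mixture.

Do the heating in bulk without base, and use the block only for a short, cool coupling.

1. In a hood with an acid gas trap, hold each glutamate or leucine ester hydrochloride, about 2 M in acetonitrile, with sulfuryl chloride (3.3 equivalents) between 60 °C and reflux for 24 hours. Do not seal these vessels. Keep methionine and tryptophan out of this stage, since the reagent can attack their side chains.
2. Strip the volatiles, stir each residue in ether for an hour, filter and concentrate.
3. Dispense the fresh sulfamoyl chlorides at about 0.14 M in dichloromethane onto the partner hydrochlorides (1.1 equivalents).
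4. Chill the block to ice temperature and program triethylamine as the final addition. Start with about 1.3 equivalents. Rechill and top up stalled vials, since full neutralization needs about 2.1.
5. Mix for 30 minutes at room temperature, wash with 1 M hydrochloric acid and then brine, and purify by chromatography.

Change the acceptance rule as well. Run companion vials with the D partner, and use spiked samples to find a gradient that resolves each pair. Record crude and purified ratios. Where peaks will not separate, integrate resolved methoxy or NH signals and look for twinned α, β and carbonyl carbons. Keep mass detection for spotting symmetrical byproducts, and use chiral HPLC for enantiomeric purity.

The warning rests on limited experience with aspartate and glutamate derivatives, so pilot a few vials and measure their ratios before filling the block.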